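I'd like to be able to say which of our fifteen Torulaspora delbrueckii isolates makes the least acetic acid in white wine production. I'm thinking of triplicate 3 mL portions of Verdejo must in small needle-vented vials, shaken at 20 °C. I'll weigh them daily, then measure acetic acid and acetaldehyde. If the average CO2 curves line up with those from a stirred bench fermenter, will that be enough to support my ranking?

Matching curves won't be enough. With Saccharomyces cerevisiae in white must in vented 10 mL vials, shaken 3 mL gives convincing mean curves alongside acetic acid and acetaldehyde far above wine levels. It also has the worst repeatability. Shaken 5 mL does better and usually has less acetic acid than static 5 mL, which repeats best. Results differ among labs and mine is another species, so I'll treat this as a risk to test.

I'll take two isolates and run static 5 mL, shaken 5 mL and my proposed shaken 3 mL together, six vials per isolate per condition. For rate and both compounds, I need means, standard deviations and coefficients of variation. A gap in the coefficients alone could just reflect shifted means. My concentration benchmarks will be ordinary wine's roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.

Any fill far above those is out. If an acceptable shaken format is at least as tight, I can keep it. If static wins on both measures of scatter, I'll accept the slower run and rank the isolates there.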